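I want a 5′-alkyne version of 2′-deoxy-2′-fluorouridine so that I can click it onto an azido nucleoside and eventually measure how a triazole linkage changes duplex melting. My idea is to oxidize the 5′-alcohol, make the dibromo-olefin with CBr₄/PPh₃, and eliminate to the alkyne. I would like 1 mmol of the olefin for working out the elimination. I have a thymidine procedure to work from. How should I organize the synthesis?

I should benzoylate N3 before exposing the 5′-hydroxyl, and adopt the entire N3-benzoyl route. Copying thymidine would strand me before the alkyne: this uridine, unprotected, gives almost no olefin, plus a polar compound that heat and time won't convert. The benzoyl is probably what helps, but that isn't established, so I won't swap any conditions.

I'll begin with the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside and give it benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine for 3–4 hours at room temperature. Detritylation takes an hour in 3% trichloroacetic acid/dichloromethane with triethylsilane (3.1). Then I'll use IBX (2.5–2.6) in acetonitrile for two hours at 85 °C behind a shield, cool, filter and co-evaporate with anhydrous acetonitrile. The aldehyde goes dropwise at 0 °C into CBr₄ (2) and PPh₃ (4), premixed cold for 30 minutes in dry dichloromethane, and stirs for two hours at room temperature.

The last two steps should give 50–55%, and all four about 35%. My 1 mmol therefore needs nearly 3 mmol, so I'll start with 4.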